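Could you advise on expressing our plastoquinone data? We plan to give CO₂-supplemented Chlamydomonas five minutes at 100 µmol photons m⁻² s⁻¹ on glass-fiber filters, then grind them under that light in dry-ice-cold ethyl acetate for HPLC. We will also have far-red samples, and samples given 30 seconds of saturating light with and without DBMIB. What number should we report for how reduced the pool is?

Most people would worry about the redox state shifting during harvest, but your cold grinding under the treatment light takes care of that.

I would look instead at timing, since your likely standard for "full" lasts a tenth as long as your treatment. A brief push, however hard, fills only what it can reach quickly. If a reserve trades slowly with that compartment, a gentler but longer push can go further.

Your extract contains both photoactive and stored plastoquinone, and they probably exchange over minutes. Taking the saturated sample as the maximum would make sound measurements look impossible, and you might throw them out.

In Chlamydomonas, that reference is not a ceiling. It reduces about half of total plastoquinone, whereas five minutes of moderate light can reduce about two-thirds. Agreement with DBMIB supports only saturation of the quickly accessible pool.

So split each extract, reduce one aliquot fully with 5 mM NaBH₄, and divide the untreated plastoquinol signal by the treated one. Report this fraction, F, first, with both references and the light's spectrum, intensity and duration. Then give 100 × (F − F_ox)/(F_red − F_ox) as an index, leaving values above 100% as they stand.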